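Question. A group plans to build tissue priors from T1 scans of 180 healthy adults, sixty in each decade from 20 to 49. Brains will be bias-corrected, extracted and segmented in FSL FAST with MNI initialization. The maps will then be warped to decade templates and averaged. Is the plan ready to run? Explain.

Model answer. Sample size is no obstacle, since sixty scans per decade is adequate. The weakness is that every fit begins from one untested assumption. When an imposed ingredient is wrong, the adjustable quantities compensate. In fitting energy curves to molecular simulations, for example, fixing the noise too low makes the curve wriggle to explain the scatter.

Here the imposed ingredient is the MNI start, and the tissue assignments compensate, apparently by favouring white matter over grey. Because the scans share this bias, their average will look clean while misrepresenting the cohort.

The plan therefore needs changing, because MNI priors can bias FAST even through initialization alone. Segment in native space without priors, then warp and average the partial volume maps within each decade. Resegment with these age-matched priors (`-A`, with the transform in `-a`), adding `-P` to retain them in the final classification.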